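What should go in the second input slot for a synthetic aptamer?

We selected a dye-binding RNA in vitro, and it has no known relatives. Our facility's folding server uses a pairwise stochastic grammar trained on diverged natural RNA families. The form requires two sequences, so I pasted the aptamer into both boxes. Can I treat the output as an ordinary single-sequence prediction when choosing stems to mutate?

With the same RNA in both boxes, every loop looks perfectly conserved. A grammar trained on diverged relatives can apparently read conservation as evidence of pairing, so it may add false pairs without finding more real ones. Choose your stems using the corresponding single-sequence grammar instead. Expect similar sensitivity either way, but duplication may lower the fraction of predicted pairs that are correct by roughly 7–10 points. That estimate is unverified for aptamers. To check it, fold some solved aptamers both ways and compare correct/reference pairs and correct/predicted pairs separately.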